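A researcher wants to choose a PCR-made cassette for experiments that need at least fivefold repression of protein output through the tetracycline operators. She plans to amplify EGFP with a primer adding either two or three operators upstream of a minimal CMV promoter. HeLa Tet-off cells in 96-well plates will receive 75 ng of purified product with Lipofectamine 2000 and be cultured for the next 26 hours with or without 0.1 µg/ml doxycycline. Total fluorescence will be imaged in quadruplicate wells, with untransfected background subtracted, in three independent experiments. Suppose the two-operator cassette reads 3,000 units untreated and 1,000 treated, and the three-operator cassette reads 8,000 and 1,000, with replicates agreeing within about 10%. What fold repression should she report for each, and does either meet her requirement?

Let's put the numbers up first. Background is already subtracted, so we divide untreated by treated: 3,000 over 1,000 for two operators, and 8,000 over 1,000 for three. The shared floor of 1,000 makes sense as leak from the same minimal promoter, while the extra operator increases activation.

Now we ask whether doxycycline could dim the cells by harming them or slowing translation. To turn a true fivefold repression into an apparent eightfold, it would have to cut output nonspecifically by nearly 40%. Effects on mitochondrial translation and growth generally appear at around a microgram per millilitre or more, often over days. We have a tenth of that for 26 hours, a routine Tet-off dose, so a loss of that size is implausible.

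We might also worry about EGFP's long life, since protein made before repression would linger. Here, though, the drug is present throughout the expression period, so there is no earlier pool to decay. As for scatter, 10% on each reading gives roughly 14% on a ratio, or about 2.6 to 3.4 and 7 to 9. Neither range approaches five.

So she should report threefold repression for the two-operator cassette and eightfold for the three-operator cassette, equivalent to reductions of about 67% and 88%. Only the three-operator cassette meets her requirement, and that is the one to choose.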